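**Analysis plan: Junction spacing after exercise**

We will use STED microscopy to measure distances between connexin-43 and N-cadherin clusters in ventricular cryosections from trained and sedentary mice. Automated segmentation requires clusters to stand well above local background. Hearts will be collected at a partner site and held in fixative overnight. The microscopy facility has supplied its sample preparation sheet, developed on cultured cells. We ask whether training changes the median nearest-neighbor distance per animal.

**Fixation.** We will depart from the facility's acidified glyoxal formula. Acetic acid can reduce cardiac N-cadherin contrast to a fraction of its attainable level, and finer optical resolution cannot recover missing label. Undetected clusters would inflate nearest-neighbor distances. Our default will be 6 mL of 40% glyoxal plus 74 mL PBS (3%), free of acid and ethanol, perfused after a PBS flush and followed by overnight immersion at 4°C.

**Qualification.** Evidence for this choice is modest, particularly for connexin-43. Spare hearts will therefore receive the default, the default with 0.8% acetic acid, the default with 20% ethanol, or 4% paraformaldehyde for either 15 minutes or overnight. We will log pH and calculate signal-to-noise as profile peak divided by valley, averaged per heart. Additives will be adopted only if they improve this ratio without opening gaps between fibers on eosin staining.

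**Comparison.** All experimental hearts will share one fixative. A blinded analyst will image at a constant shallow depth, since labeling fades into sections, and compare per-animal medians between groups.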